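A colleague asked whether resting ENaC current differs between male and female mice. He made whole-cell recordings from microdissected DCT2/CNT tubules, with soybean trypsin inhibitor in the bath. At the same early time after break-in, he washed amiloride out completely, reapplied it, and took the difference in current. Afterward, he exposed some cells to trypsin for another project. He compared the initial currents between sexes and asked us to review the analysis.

His direct comparison is appropriate. Timing becomes troublesome when the quantity of interest is the response to trypsin in a native tubule. That response peaks within minutes and then declines, and in the downstream CNT/CCD segment, spontaneous run-up also inflates before-and-after ratios. Such experiments need a fixed early reading and correction against mock-treated cells.

Here, every value being analyzed was obtained before trypsin reached the cell. Whatever the enzyme did later cannot alter those measurements. Each cell also contributes a single reading taken at the same early time, so there is no before-and-after interval in which drift could pass for a treatment effect.

He should go ahead with the usual calculation, subtracting the blocked current from the current just before amiloride reapplication. He can then compare the sexes, allowing for the fact that cells from one mouse are not independent animals. The figure should show absolute currents and state when they were measured. No mock subtraction is needed to report these as baseline amiloride-sensitive currents in DCT2/CNT.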